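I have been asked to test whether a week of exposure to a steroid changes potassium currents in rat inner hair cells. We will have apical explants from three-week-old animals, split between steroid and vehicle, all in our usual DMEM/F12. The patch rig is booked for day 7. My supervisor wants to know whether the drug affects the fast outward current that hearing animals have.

My controls may have no fast current left by then. Post-hearing gerbil cells stay recordable for eight days or more, yet ordinary medium costs them their BK current by about day 5, and immature I_K1 returns, reaching around 100 pA by day 8. Millimolar calcium shuts most resting transducer channels, removing the depolarisation that sustains maturity. I will therefore buffer both groups to about 40 µM free calcium, using roughly 2.2 mM HEDTA and verifying the level, to retain more BK. The gerbil evidence is limited, so I will first check rat survival and both currents against fresh tissue.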